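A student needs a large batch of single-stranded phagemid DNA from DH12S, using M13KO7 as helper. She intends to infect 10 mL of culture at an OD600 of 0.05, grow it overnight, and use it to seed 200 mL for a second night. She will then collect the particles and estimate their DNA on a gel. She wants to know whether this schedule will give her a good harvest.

**1. Which steps put her harvest at risk?**

The greater danger is seeding a new flask with infected cells. Even a productive culture can yield no detectable ssDNA after dilution and regrowth, whether it is diluted the same day or the next. Infecting at 0.05 also costs her, giving several-fold less than infecting near 0.6, where the yield plateaus.

**2. Could she compensate with more helper?**

No. Once nearly every cell is infected, additional helper contributes nothing, and ten plaque-forming units per cell will not save a diluted culture. She should grow all 200 mL to about 0.6, add roughly 3 × 10¹¹ units (three per cell), and select overnight in that volume.

**3. Not every lab finds the same pattern. How should she settle her protocol?**

She should infect duplicate 20 mL cultures at 0.1 and 0.6, at three units per cell, and dilute part of each dense one after two hours. Next morning, she should precipitate equal supernatant volumes, digest with proteinase K, and compare gel bands. She keeps her schedule if they match, and otherwise scales up the strongest condition.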